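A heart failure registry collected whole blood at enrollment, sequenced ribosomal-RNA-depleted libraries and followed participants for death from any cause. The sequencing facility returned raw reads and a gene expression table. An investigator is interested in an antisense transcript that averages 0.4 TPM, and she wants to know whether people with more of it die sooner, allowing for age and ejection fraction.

Start with how a table entry arises. Software assigns reads to annotated genes, so participant i's log value from pipeline p is x_ip = t_i + e_ip, a shared signal plus a processing error. With few reads, each disputed assignment counts heavily, and e can plausibly vary as much as t.

If two pipelines have equally variable errors, independent of each other and of t, their correlation is r = Var(t)/[Var(t) + Var(e)]. An error variance 1.5 times the signal variance gives r = 0.4, leaving room for different survival conclusions. One table cannot reveal r, and changing the pseudocount preserves every rank.

It follows that the reads need a second, separate quantification. Name the primary one before viewing outcomes. In participants with both values, calculate Spearman and Pearson correlations and the fraction on the same side of the median, where chance gives half.

Cox coefficients depend on scale, so convert each source to z = (x − mean)/SD. Fit h(time) = h0(time) × exp(βz + covariate terms) twice, with identical participants and covariates. Report both exp(β) values, their intervals and the agreement. If conclusions diverge, retain the primary estimate and call it processing-sensitive.

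This simplified model cannot identify the more accurate pipeline, and the registry's actual r must be measured.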